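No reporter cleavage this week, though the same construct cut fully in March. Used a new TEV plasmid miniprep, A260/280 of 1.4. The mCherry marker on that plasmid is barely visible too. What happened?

Most likely the new miniprep is bad and little TEV plasmid got into the cells. Clean DNA reads about 1.8 to 1.9, so 1.4 suggests contamination or very little DNA, and the concentration is probably overestimated. The faint mCherry fits.

Re-prep from a fresh colony with an endotoxin-free kit, and transfect it alongside the March DNA if any remains. Meanwhile, run a nominal 200 ng of the suspect prep on a gel, uncut and digested. A faint band means too little plasmid, and a wrong pattern means the wrong clone.

If the reporter is also dimmer than usual, the prep may be inhibiting the whole transfection. If the reporter alone transfects poorly, try fresh cells and reagent. If clean DNA still gives weak mCherry, sequence the whole plasmid.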